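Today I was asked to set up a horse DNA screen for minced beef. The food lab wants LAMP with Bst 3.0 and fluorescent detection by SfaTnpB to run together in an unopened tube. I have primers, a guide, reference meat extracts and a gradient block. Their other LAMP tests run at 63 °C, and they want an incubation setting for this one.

I should look well below their usual setting. Each activated nuclease cuts many reporters, so keeping it working matters more than making gel-visible DNA. Even 55 °C, which SfaTnpB tolerates alone, can silence the combined reaction. I will scan the whole mixture across 42–54 °C, judge by fluorescence over no-template controls, and dilute primers and polymerase if they inhibit cleavage. The setting that reliably detects the least horse DNA while pure beef stays negative wins. It will probably be around 46–48 °C, but that needs checking with these primers.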